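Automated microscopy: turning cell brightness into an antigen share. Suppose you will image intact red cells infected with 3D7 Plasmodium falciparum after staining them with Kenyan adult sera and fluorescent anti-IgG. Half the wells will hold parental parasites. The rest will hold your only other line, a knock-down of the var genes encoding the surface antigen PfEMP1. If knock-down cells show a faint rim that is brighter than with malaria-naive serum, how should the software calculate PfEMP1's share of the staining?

Problem. Treating the entire rim as other antigens gives only a minimum share, assuming those antigens are unchanged. By flow cytometry with Kenyan sera, the 3D7 knock-down binds about twice as much IgG as a knockout of SBP1, a PfEMP1 trafficking protein. The difference is around 10–20% of parental binding, and a microscope views the same bound antibody.

Remedy. With no knockout available, add a mildly trypsinized baseline.

1. Match both lines at the pigmented trophozoite stage and split each in two.
2. Incubate for 15 minutes at 37 °C in PBS alone or with 10 µg/mL TPCK-treated trypsin. Avoid 1 mg/mL, which also cuts the RIFIN surface antigens.
3. Add trypsin inhibitor and wash.
4. Stain all four preparations with a few reactive sera and naive controls at 1:10, and image at identical settings.
5. Subtract the geometric mean intensity of uninfected cells from that of infected cells, then subtract each preparation's naive mean.
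6. Take P from the untreated parent, K from the untreated knock-down and T from the treated knock-down. When T is lower than K, have the software export both (P − K)/P and (P − T)/P.

"How much can I trust the trypsin, and what if it doesn't work?"

In flow assays of 3D7 with Kenyan adult sera, it brings knock-down binding to about the knockout level. Neither approach has been shown to remove PfEMP1 alone, so favor the higher share only with evidence of PfEMP1-specific staining or adhesion on the knock-down.

If the rim does not fade, look at the treated parent. If that has not faded either, the test tells you nothing, so check the enzyme or borrow a matched SBP1 knockout to supply T. If only the parent has faded, keep the untreated knock-down and report (P − K)/P as your conservative estimate.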